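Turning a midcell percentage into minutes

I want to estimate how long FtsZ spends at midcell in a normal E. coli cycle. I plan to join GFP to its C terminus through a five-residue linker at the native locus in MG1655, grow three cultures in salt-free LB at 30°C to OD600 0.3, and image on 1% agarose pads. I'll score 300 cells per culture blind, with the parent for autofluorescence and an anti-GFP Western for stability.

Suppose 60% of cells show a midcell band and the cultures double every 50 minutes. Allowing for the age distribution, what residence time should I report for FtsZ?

Let's follow a cell that has just acquired the fusion at its native locus. Every new FtsZ molecule now carries GFP, and the inherited untagged protein dwindles as the cell grows. To divide, it must tether FtsZ filaments to the membrane through FtsA and ZipA, both of which bind FtsZ's conserved C-terminal peptide. We have put a bulky protein right beside that peptide on every subunit.

How much does that matter? C-terminal FtsZ-GFP is tolerated as a minority mixed with untagged FtsZ, but it does not ordinarily support normal division as the sole copy. Our cell keeps elongating, perhaps assembles bands or spirals, and becomes a filament. We cannot count on 30°C to rescue it, and salt-free medium tends to aggravate division defects.

We will most likely recover no correct strain, or a sick one, or one carrying a suppressor or a second, untagged copy. An anti-GFP Western could look perfect in any of these survivors, because an intact fusion need not be functional. Even the OD could rise normally for a while, since filaments still gain mass.

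For normally dividing cells whose bands persist until division, we would calculate 50 × log2(1.6), or about 34 minutes, but we should not report that as normal FtsZ residence from this construct. We should keep native ftsZ and express the fusion weakly from another site, or use a largely functional internal fusion, such as mNeonGreen between residues 55 and 56. Once cell lengths and doubling time match the parent, we can remeasure the banded fraction and apply the same formula.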